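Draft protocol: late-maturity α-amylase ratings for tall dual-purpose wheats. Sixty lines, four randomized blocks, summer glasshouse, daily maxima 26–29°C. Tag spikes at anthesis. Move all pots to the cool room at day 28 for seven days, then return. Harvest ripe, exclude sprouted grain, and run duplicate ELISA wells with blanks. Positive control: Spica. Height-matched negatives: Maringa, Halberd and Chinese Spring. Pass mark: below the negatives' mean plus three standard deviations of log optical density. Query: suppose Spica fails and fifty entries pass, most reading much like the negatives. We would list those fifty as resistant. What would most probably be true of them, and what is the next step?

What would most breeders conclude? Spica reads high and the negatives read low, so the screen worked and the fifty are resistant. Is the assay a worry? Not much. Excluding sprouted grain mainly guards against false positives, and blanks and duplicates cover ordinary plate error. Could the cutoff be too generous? It could if the negatives were making enzyme themselves. Reading like Maringa, Halberd and Chinese Spring is reassuring only if those three are low. Every pot gets shocked, so there is no untreated grain to show that. Spica failing shows only that it exceeds them.

Would resistant standards really respond? Logic alone won't tell me. A small amount of experimental work indicates that these tall standards, though sound without a shock, can turn positive when one follows warm summer growth. Findings differ among labs, so check it on site.

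What would that cost you? The pass mark would climb, and susceptible entries would look just like the controls. I think the fifty probably include such lines, and growers could lose grain quality by trusting the rating. I would not list them yet.

What should change? Add Hartog and Janz, which normally stay low after shock, and run replicated shocked and unshocked sets of all controls alongside the entries. That reveals whether the tall standards rise. Provided the new negatives stay near their unshocked values and Spica is clearly higher, calculate your log cutoff from shocked Hartog and Janz alone.

Might semi-dwarfs set too strict a mark for talls? They might, so retest narrow failures unshocked, with days of 22 to 23°C and nights of 15°C, before issuing ratings.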